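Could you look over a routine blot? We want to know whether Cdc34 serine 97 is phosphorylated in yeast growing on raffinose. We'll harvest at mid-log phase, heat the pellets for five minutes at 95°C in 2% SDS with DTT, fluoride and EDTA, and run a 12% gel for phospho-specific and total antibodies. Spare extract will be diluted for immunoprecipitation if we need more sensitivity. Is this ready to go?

Thanks for the details. I notice that your first attempt and your fallback draw on the same starting material. When a signal disappears during sample preparation, concentrating that sample may just repeat the failure, and the two negatives look like independent evidence.

For you, the shared step is the hot extraction. The direct blot and the immunoprecipitate could both show plenty of Cdc34 with no phosphorylation, and you would blame raffinose for something done at the bench. Cells heated in SDS can lose all detectable phosphoserine 97 signal, fluoride and EDTA notwithstanding. The evidence is limited to one antibody at this site, and the mechanism is unknown, but it is the very site you want.

Add a comparison before you enrich anything. Divide one culture, pellet at 4°C and snap-freeze. Treat one pellet your way, and break the other in 300 µl of cold Tris-saline containing 1% Triton X-100, 50 mM NaF, 5 mM EDTA and protease inhibitors. Three one-minute rounds with glass beads, with cooling in between, should do. Keep this sample unheated in loading buffer, and blot 50 µg of each side by side. If the band is confined to the bead extract, switch methods. If both are blank, spike phosphorylated recombinant Cdc34 in before lysis to check recovery, and only then consider immunoprecipitation.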